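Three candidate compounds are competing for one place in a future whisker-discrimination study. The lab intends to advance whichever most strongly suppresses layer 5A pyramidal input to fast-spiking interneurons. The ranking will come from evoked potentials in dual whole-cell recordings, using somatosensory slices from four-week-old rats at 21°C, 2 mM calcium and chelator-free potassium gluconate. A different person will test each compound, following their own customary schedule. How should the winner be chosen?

Untreated responses at this rat synapse grow nearly twofold during the first 20–30 minutes, as the patched pyramidal cell releases more transmitter. A strong inhibitor applied early could therefore rank below a weak one applied late.

1. Time everything from presynaptic break-in, because the growth follows that cell.
2. Have everyone evoke two spikes at 10 Hz every ten seconds, since stimulation itself possibly contributes.
3. Follow about five untreated pairs for 50 minutes to confirm when responses level off on our rigs.
4. Log the first ten minutes separately, because the later synapse is stronger and has lost most of its facilitation.
5. Stimulate for 30 minutes, then require 50–100 flat baseline sweeps before dosing. This step matters most, as it keeps growth from offsetting inhibition.
6. Discard recordings with access resistance changes above 15%, which can distort amplitudes.
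7. Measure all compounds and vehicle controls in the same time windows, so that personal schedules cannot determine the order.

Advance the compound with the largest fractional reduction from its plateau baseline, relative to vehicle.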